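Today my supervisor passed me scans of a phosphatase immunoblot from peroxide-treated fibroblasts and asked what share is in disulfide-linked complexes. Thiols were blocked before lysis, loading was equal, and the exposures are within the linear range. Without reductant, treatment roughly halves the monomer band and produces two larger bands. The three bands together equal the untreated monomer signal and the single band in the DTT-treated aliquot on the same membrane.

Before I draw any boxes, I should consider whether band intensity fairly represents protein here. It fails when oxidation conceals monomer from the antibody. The monomer then loses much more signal than the upper bands gain, and the lane total falls short of the reduced sample. In that situation I would have to separate the proteins first and reduce them in the gel to find out where they had run.

These scans have no such shortfall. What left the monomer band is accounted for higher up, and reduction reveals nothing extra. I have no reason to look for a hidden pool, so ordinary densitometry will do.

I will subtract local background, add the two upper bands, and divide by the sum of all three bands in that lane. The answer should agree with the fractional monomer loss, which is about half. I will calculate it separately for each replicate and send my supervisor the approximate complexed share with its spread, along with the lane totals that justify the calculation.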